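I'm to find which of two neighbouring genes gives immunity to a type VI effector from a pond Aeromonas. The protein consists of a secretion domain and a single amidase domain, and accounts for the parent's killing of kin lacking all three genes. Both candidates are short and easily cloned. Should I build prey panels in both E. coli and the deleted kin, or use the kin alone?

Using kin alone means trusting the producer's species to reveal its own effector's activity. Cells can withstand a working domain even without their immunity genes. With a two-ended effector, one end can then do all the killing while the other, and its immunity partner, go unnoticed.

For that to happen, there must be a domain that leaves kin unharmed. I have only one toxic domain, and it kills them. There is nothing for it to mask, and any rescue will be visible.

I'll use kin alone, carrying empty vector, either candidate or both. I'll compete each against the parent and a secretion-deficient control, and assign immunity to whichever gene restores survival.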